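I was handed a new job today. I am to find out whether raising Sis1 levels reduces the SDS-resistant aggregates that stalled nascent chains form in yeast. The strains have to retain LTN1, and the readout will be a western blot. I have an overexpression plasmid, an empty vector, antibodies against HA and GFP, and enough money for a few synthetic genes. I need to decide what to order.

If I could delete LTN1, an ordinary reporter would do. As it is, Ltn1 will mark stalled chains for destruction, so I need to remove their lysines and let Rqc2 add its alanine-threonine tails.

My first thought is lysine-free GFP ahead of twelve rare arginine codons. But that protein accumulates poorly, perhaps because it misfolds, and it gets tailed without showing aggregates in plain extracts. With a blank vector lane, I could learn nothing about Sis1. What matters most is a carrier that stays abundant after losing its lysines.

I will therefore order HA-tagged Protein A ZZ, swapping each lysine for arginine with yeast-preferred codons to avoid stray stalls. I must inspect the tag and junctions as well. After it come a hammerhead ribozyme and in-frame GFP, with no stop between them. Ribosomes will stall at the cut, with no poly(A) to supply lysines. The evidence is only qualitative, and I cannot tell how much is owed to ZZ and how much to the ribozyme, so I will keep both.

I need four plasmids, covering lysines present or absent and a stop before the ribozyme present or absent. The stop pair goes on the first gel. If the lysine-free band is far weaker, I will reconsider the carrier.

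Our usual 16,000 g spin would discard the aggregates, so I will use about 1,000 g for five minutes, boil in SDS and blot the entire gel with its stack.

I expect the lysine-containing stalled product to be mostly gone. The lysine-free one should give little sharp monomer, a tailed smear just above it and an aggregate smear far higher, which I will score separately. I must not count a discrete fusion from uncleaved mRNA. An RQC2 deletion should lose both smears.

If I get tails alone, I can try proteasome inhibition plus immunoprecipitation, although that perturbs proteostasis. Sis1 waits until untreated cells show aggregates.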